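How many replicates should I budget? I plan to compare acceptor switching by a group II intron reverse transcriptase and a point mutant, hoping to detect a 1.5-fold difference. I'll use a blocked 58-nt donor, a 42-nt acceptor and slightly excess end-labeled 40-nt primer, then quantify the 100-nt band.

Before counting replicates, consider that one position is defining your product. Anything migrating alongside it gets added in, however often you repeat. Blots of gasdermin D likewise exaggerate this cell-death protein's activation when two nearly equal fragments are measured together.

Your band may overstate switching by different amounts for each enzyme, creating or hiding your difference.

The enzyme can jump to another donor's interior or blocked end, and free primer apparently initiates at template ends, giving about 100 nt without acceptor. Start with a pilot including no-acceptor lanes. For both enzymes, sequence about 100 independent molecules per longer region, using acceptor-independent amplification. Credit only the share continuing from completed donor into acceptor, and choose your replicate number from the scatter of those corrected values.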